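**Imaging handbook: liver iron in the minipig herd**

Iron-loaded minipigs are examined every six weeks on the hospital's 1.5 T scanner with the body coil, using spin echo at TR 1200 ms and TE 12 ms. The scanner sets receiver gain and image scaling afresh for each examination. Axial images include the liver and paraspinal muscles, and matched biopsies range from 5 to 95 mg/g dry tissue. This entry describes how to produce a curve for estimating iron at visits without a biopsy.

Use the usual liver/muscle ratio. Dividing by muscle can worsen precision when gain and scaling are constant, especially at short TR and iron below about 34 mg/g, because it then adds variability with little to cancel. Here, gain and scaling are reset at every examination. Raw intensities are therefore not comparable, and the reference is needed.

1. **Verify the timing.** TR 1200 ms with TE 12 ms suits the ratio over a wide iron range. Avoid lengthening TE, since at 25 ms the liver fades into background at around 35 mg/g.

2. **Measure the liver.** Take the mean of a homogeneous area of about 10 × 10 mm on a central slice. Keep away from vessels and artifacts, which do not represent liver tissue.

3. **Measure paraspinal muscle on that image.** Use an area of equal size. Sharing a slice ensures that both readings carry the same gain and scaling.

4. **Calculate R = liver mean / muscle mean.** This cancels the scale factor chosen for that examination.

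5. **Fit ln(iron) = a + b × R.** Leave R untransformed and expect a negative slope, because iron lowers liver signal. Include animal as a random effect to account for repeat visits, and let residual variance depend on R because scatter may differ along the curve.

6. **Report iron as exp(a + b × R).** This returns the estimate to mg/g dry tissue. Stay within the biopsied range, since the curve is unverified beyond it.

7. **Validate by excluding one whole animal at a time.** Plot the percentage differences between its predictions and biopsies. Outside evidence is modest, and a fit tends to flatter the data used to build it. Be prepared for individual errors of up to roughly 30%.

8. **Log a phantom scan regularly.** This helps expose changes in scanner performance. Revalidate for another scanner, a surface coil or fibrotic livers, because even a ratio may not transfer.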